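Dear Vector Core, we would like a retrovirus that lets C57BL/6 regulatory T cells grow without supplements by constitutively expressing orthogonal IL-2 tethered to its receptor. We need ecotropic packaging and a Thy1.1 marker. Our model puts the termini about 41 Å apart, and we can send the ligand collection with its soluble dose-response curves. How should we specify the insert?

Thank you for the request. Those curves measure free ligand, but your receptor will have its partner attached from synthesis onward. Under that arrangement, tight binding may hasten receptor disposal, though this mechanism is unproven. Ordering only your strongest IL-2 could thus give you well-marked cells with almost no STAT5 activity, and lead you to drop a workable design.

Please specify a panel, since the limited evidence in this system shows that a weak soluble ligand can make the better fusion. Include selective variants even if their EC50 is around ninetyfold higher. We will pair each with CD25-derived and glycine-serine linkers of 15–26 residues to span your gap.

Compare these during cytokine withdrawal against fed and starved cells. Score the Thy1.1-positive fraction on day five relative to day one, verify enrichment with Bcl-2 and dye dilution, and then tell us which construct to produce at scale.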